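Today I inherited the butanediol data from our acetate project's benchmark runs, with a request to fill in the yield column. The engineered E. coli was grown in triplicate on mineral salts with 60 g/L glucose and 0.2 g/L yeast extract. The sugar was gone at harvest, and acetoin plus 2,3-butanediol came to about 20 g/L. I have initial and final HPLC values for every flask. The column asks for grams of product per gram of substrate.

The first thing to do is set the amount of supplement beside the amount of product. Even if all 0.2 g/L of extract became diol, gram for gram, it would explain only about one percent of this titer.

I check because the acetate side of such a project can look very different. There, titers are small and extract may be added at 5–10 g/L, enough to supply nearly everything measured. That calls for parallel flasks without acetate and a switch to defined medium with vitamins and around 0.9 g/L aspartate, since subtracting background does nothing to improve conversion.

Here the product outweighs the extract a hundredfold, so it plainly came from glucose. The medium can stay, and I need no extra flasks.

For each replicate I will total the two products, take off anything present at inoculation, and divide by glucose used. Roughly, that is 20/60, or 0.33 g/g, comfortably below the limit of about 0.5 g/g for glucose. I will enter the average and its spread, labeled as a yield on glucose.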